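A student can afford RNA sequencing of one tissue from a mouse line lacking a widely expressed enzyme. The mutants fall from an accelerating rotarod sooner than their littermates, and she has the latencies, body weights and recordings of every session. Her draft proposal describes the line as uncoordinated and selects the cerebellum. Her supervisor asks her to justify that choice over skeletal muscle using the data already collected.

A hasty choice would treat early falls as proof of poor coordination, and could spend the budget on the wrong tissue.

Question 1. Why can neither fall time nor time to first rotation settle this alone?

Answer. Fall time includes both keeping pace and clinging as the rod turns. Stopping at the first passive rotation discards the clinging phase, so a real deficit there would disappear.

Question 2. What should she extract from the recordings?

Answer. Each trial needs total time, rotation count and walking time, which ends at the first full passive rotation, or at trial end if none occurs. Remaining time is total minus walking time. She should compare all four by genotype and sex, treating trials as repeated measures.

Question 3. How does this guide her choice?

Answer. Shorter walking time fits impaired coordination, making cerebellum reasonable, though unproven. Similar walking time, with a confidence interval excluding a meaningful deficit, plus fewer rotations suggests reduced ability or motivation to hold on. She should then check weight and grip strength before choosing muscle.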